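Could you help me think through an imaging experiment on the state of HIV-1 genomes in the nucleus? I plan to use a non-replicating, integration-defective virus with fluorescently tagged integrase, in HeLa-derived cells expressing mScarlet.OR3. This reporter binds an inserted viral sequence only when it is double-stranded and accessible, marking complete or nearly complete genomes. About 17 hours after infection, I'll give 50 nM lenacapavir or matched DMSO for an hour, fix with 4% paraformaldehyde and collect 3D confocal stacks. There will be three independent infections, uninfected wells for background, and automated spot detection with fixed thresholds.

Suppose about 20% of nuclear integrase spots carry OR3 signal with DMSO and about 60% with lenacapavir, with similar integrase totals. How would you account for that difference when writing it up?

An OR3 spot requires both double-stranded DNA and access to it, so the comparison isolates access only if the two groups contain similar amounts of finished DNA.

That assumption would fail if opening the capsid accelerated or restarted reverse transcription. To explain the result, however, about 40% of all nuclear complexes would have to finish the tagged sequence in one extra hour, having failed to do so in 17. Nucleotides already enter intact capsids through their pores, HeLa cells supply them abundantly, and capsid rupture tends to impair synthesis by letting reverse transcriptase escape. New synthesis should therefore contribute little. Adding a reverse transcriptase inhibitor during the treatment hour would confirm this.

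Selective loss of OR3-negative spots could also inflate the fraction, but tripling it would require losing about two thirds of all integrase spots, which the similar totals exclude.

The best account is that lenacapavir damages nuclear capsids and exposes complete or nearly complete genomes that were already present. Roughly 40% of nuclear complexes held DNA hidden from OR3, so the DMSO value mainly reflects limited accessibility. The 60% is a lower estimate of the fraction containing such DNA, since some capsids may remain closed, and it does not demonstrate complete uncoating.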